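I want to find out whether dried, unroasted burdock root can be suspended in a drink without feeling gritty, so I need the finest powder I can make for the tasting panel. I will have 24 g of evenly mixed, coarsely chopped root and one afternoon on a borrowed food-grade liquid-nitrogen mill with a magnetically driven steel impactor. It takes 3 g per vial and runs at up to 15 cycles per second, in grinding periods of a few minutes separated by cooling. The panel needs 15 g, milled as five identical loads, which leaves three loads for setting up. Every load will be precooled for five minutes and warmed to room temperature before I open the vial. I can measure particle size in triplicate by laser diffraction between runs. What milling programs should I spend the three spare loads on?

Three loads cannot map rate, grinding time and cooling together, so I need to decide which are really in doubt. Cooling seems safe, since dry root should stay brittle with pauses under liquid nitrogen. Longer grinding will probably help with diminishing returns, so I can simply be generous with it. Rate is the setting whose direction I cannot predict. Does each blow stay as hard when the mill runs faster? A magnetically driven impactor needs time to travel, and at the top setting it may be pulled back before finishing its stroke. An intermediate rate could then give finer powder despite fewer impacts, and extra minutes of feeble blows might never catch up.

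I will hold the program at four periods of three minutes, with a minute of cooling between them, and run the first load at 10 cycles per second and the second at 15. The third goes at 8 if 10 is clearly finer, and at 12 otherwise. Triplicate readings show only measurement scatter, so I will not make much of small differences. Whichever rate leaves the lowest D90, and therefore the smallest gritty fraction, gets used for all five panel loads.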